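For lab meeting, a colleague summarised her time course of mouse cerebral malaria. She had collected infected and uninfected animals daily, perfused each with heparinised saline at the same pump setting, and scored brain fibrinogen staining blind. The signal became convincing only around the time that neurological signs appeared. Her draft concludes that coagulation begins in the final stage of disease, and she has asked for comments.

The sections support a claim about stable deposition, but they cannot establish when coagulation begins. Early coagula in these mice drift, stick briefly and dissolve, so the perfusion probably removed them. Matching the pump setting in controls does nothing to reveal that loss.

She should repeat the early days without heparin or perfusion. Ideally, she would follow fluorescent fibrinogen in living cortex by two-photon imaging, scoring moving and lodged aggregates separately.

With histology alone, she should add unperfused animals at every time point. After decapitation under deep anaesthesia, each brain is promptly halved, immersed in cold 4% paraformaldehyde for about 24 hours and cryoprotected. Because retained plasma stains for fibrinogen, she must count discrete aggregates verified by platelet or fibrin-specific staining. Thresholds should come from uninfected, unperfused brains fixed after the same delay.

This alternative needs piloting, and washout remains an inference. An early excess over controls appearing only in unperfused mice would support it. Meanwhile, her conclusion should read, "Perfusion-resistant deposits became detectable late in disease."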